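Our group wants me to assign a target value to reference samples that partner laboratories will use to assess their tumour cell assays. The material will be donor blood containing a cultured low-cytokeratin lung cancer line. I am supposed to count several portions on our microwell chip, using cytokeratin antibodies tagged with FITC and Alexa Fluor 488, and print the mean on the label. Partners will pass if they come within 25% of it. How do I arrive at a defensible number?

Every pass or fail will inherit the error in my count. With this combination of low-cytokeratin lung cells, blood and microwell chip, the directly tagged cocktail registers only about one cell in ten. Replicates could agree closely and still be far too low. A partner who found most of the cells would then fail for overcounting.

My first decision is therefore to stain indirectly, using unlabelled cytokeratin antibodies and a fluorescent secondary. That finds roughly half to three-quarters of these cells.

1. I will record the number of cultured cells added per millilitre, and set aside unspiked blood.
2. I will load replicate portions, then immobilise, fix and permeabilise the cells.
3. I will prepare PBS containing 1% BSA and 0.05% Tween 20, put 1:10 Fc receptor block in both antibody mixes, and work at room temperature.
4. The chips will receive unlabelled CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes, followed by three washes.
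5. They will then receive subclass-specific Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE clone 5B1 at 1:11 and DAPI at 0.5 µg/mL for 20 minutes, followed by three washes. I must keep to this IgG2a clone or another non-IgG1 option, or the secondary will light up leukocytes.
6. With thresholds taken from unspiked and no-primary controls, I will count nucleated, cytokeratin-positive, CD45-negative cells and divide by the blood volume analysed.

Even the better stain leaves some cells unaccounted for, for reasons that are still unclear, so its mean is not the true concentration. The label should distinguish what went in from what our method detects. I will print both the spiked concentration and the indirect-stain mean, send the recipe with the samples, and apply the 25% limit around that mean only to partners using the same method. The others will report their recovery against the spiked concentration.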